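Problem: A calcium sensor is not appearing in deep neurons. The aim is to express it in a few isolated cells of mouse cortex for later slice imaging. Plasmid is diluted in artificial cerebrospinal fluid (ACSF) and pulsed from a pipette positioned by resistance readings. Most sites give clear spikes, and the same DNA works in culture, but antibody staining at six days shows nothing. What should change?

The telling detail is the ACSF in the pipette. It supports good recordings even when it yields no expression, possibly because its sodium harms permeabilised cells, although that explanation is untested. Replace it with 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). Halt each approach at 8–10% above baseline resistance, and electroporate only cells that fire spontaneously or to brief current pulses. Because this advice rests on one laboratory's experience, stain two or three brains before resuming the series.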